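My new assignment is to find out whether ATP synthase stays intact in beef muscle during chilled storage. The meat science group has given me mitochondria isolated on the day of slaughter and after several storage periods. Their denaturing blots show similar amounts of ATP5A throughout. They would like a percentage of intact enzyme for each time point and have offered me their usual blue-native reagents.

Free F1 will be my sign of disassembly, so the gel must not generate it. Coomassie G-250 can itself separate F1 from Fo, and stored muscle might be more susceptible than fresh. Trying other detergents with the dye present would not settle that. The effect is partial, inconsistent and only qualitatively documented, so I cannot subtract it. I will run the whole series by high-resolution clear-native PAGE.

1. I will titrate dodecyl maltoside (DDM) on fresh material, beginning at 1–2.5 g per gram of protein, and then fix that ratio. Extraction takes 15 minutes on ice in 0.5% DDM, 1 M 6-aminocaproic acid and 50 mM bis-tris, pH 7.0, followed by 20 minutes at 16,000 × g.
2. Each supernatant gets one-tenth volume each of 50% glycerol and 0.1% Ponceau S. No sample or buffer may contain Coomassie.
3. I will put 5–10 µg of protein per lane on a 3–12% gradient with a 3% stack.
4. Mixed micelles will supply the charge, from a cathode buffer of 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM. The anode buffer is 50 mM bis-tris-HCl. I want both near pH 7.0.
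5. At 4°C, I will apply 100 V through the stack and then 200 V, capped at 15 mA, stopping before the front escapes.
6. On the ATP5A blot, I expect whole enzyme around 610 kDa, F1 around 390 kDa and free subunit by the front. My semi-quantitative percentage is 100 times the holoenzyme signal divided by all ATP5A signal in the lane.

Fresh muscle should give little or no free F1. I will confirm the holoenzyme with an antibody that recognises bovine ATP8. The offered reagents will serve for one side-by-side run of a stored extract, where F1 unique to the blue gel would point to the dye.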